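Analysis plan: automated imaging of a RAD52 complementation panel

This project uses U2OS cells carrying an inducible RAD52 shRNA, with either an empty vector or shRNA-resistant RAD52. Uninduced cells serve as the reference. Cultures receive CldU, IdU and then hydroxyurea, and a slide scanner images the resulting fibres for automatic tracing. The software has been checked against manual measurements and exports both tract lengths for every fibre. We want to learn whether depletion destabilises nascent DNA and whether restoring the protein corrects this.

The primary endpoint will be IdU length after S1 nuclease digestion. A tract remains traceable while either labelled strand survives, so even accurate software can score a degraded fork as intact. Removing the remaining single strand turns that damage into a length change.

1. We will run neutral comets to select a time before double-strand breaks appear, starting from four hours in 2 mM hydroxyurea. Resected breaks would also expose nascent DNA.
2. Each group will be stalled with and without 50 µM mirin, alongside unstalled controls. Every condition needs two dishes.
3. Attached cells will be permeabilised for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
4. Dishes will be rinsed with PBS and then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
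5. One dish will receive 20 U/mL S1 and its partner buffer alone, for 30 minutes at 37°C.
6. After washes in S1 buffer and then PBS with 0.1% BSA, cells will be scraped, pelleted, lysed, spread and stained.
7. Slides will be scanned at fixed settings, and dual-labelled fibres compared with identically digested uninduced controls.

We will infer hidden MRE11-dependent degradation if depletion shortens tracts only after digestion and mirin restores them. Correction by add-back will tie the effect to RAD52.

Because S1 cleaves daughter-strand gaps too, non-denaturing IdU immunofluorescence will identify the exposed strand. A 20-minute pulse will mark nascent DNA, and 24 hours of labelling with a two-hour chase will mark parental DNA. Degradation predicts a mirin-sensitive rise in nascent signal, although brightness cannot give the length lost.

Existing fibre evidence is narrow and comes from chemical inhibition, so we will estimate the effect of depletion from independent repeats.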